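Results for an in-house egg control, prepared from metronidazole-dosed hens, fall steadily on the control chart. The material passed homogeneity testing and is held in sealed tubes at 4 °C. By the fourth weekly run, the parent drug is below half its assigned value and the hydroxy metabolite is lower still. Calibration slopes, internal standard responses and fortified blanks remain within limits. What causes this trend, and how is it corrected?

The most likely cause is degradation during storage at 4 °C. Metronidazole in refrigerated egg can fall by more than half within a month, and its hydroxy metabolite falls faster, as on your chart. Calibrants, internal standards and freshly fortified blanks test the procedure on the day, so they pass even when the stored material has deteriorated. Homogeneity testing shows only that the tubes agreed when tested, and says nothing about stability.

Light exposure or microbial growth may contribute, since nitroimidazoles are light sensitive and bacteria can reduce the nitro group. Poorer extraction from aged egg is less likely, but worth checking if the material has thickened or separated.

1. Withdraw the control. Do not reassign its value or widen the limits, because it will probably keep falling. Freezing it now will not restore what has gone.
2. Confirm the cause by analysing refrigerated tubes alongside any frozen at preparation. Normal results from the frozen tubes establish storage loss. If there are none, use a reference or proficiency test material to check the method.
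3. Prepare a new batch from freshly laid incurred eggs. Homogenise cold under subdued light, dispense single-use portions into amber tubes and freeze the same day. Both compounds should keep for a month at −20 °C. Longer storage needs verifying, with −70 °C or below a sensible precaution if available.
4. Test homogeneity on ten tubes in duplicate and assign values after freezing, so they represent the material as used.
5. Verify stability for both analytes. Move tubes from the coldest storage to working conditions at staggered times, such as eight, four, two and one weeks before analysis, then measure them together against unmoved tubes. Continue periodic checks to support the expiry date.
6. Thaw one tube per run, mix thoroughly, extract promptly and start a new chart.

If frozen material also declines, shorten its shelf life or buy a freeze-dried reference material. Fresh fortified blanks can cover routine runs meanwhile.

Finally, review any test samples that waited in the refrigerator. They may have suffered the same loss, so low or negative results could need qualifying or resampling.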